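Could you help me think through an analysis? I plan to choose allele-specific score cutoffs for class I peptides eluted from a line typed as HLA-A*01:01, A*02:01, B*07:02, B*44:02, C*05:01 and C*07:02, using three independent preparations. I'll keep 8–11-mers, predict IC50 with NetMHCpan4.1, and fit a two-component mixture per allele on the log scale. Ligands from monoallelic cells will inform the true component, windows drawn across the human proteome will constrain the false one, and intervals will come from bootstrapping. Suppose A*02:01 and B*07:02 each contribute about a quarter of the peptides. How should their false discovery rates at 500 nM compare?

Equal shares do not imply equal false discovery rates, and I would expect A*02:01 to have the higher one. Its motif uses common hydrophobic residues, so more unrelated peptides pass 500 nM than for B*07:02, which strongly prefers proline at position 2. As a rough illustration, if 90% of true ligands pass for each, background pass rates of 3% and 1% give false discovery rates of about 9% and 3%.

What could undo this is that the false component in your sample consists mostly of other alleles' ligands, which might score differently from proteome windows. That would matter most if another allele shared the motif, as when two A2-like or two B7-like molecules occur together. Your line has no such pair. A*01:01 favours an acidic position 3 and terminal tyrosine, B*44:02 requires glutamate at position 2, and the A*02:01 and B*07:02 ligands differ sharply at that same anchor. Most will therefore score as non-binders for the wrong allele, much as random windows do. Some HLA-C ligands, particularly from C*05:01, may score moderately for A*02:01, but they are usually a small share of the eluate and would tend to reinforce the ordering.

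The proteome background is therefore reasonable for this genotype, and the expectation holds. Take the actual rates and intervals from your fits, and expect A*02:01 to need a tighter IC50 cutoff than B*07:02 to reach the same false discovery rate.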